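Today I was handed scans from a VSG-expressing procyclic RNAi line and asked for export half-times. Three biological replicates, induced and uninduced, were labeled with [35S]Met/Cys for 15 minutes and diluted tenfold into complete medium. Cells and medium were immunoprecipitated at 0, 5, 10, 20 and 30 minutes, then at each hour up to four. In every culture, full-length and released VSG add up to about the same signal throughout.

A hasty fit would overestimate the half-times if label had still been entering protein after dilution. That happens for up to 30 minutes in some lines of this kind, leaving the starting value too low, and it calls for cycloheximide at the start of the chase. Its signature is a growing total. Here the total is constant, including across the closely spaced early samples in both conditions. Dilution ended this pulse, and I can analyze the scans as they are. A repeat with the inhibitor would only introduce a possible effect on trafficking.

First, I will subtract local background from each full-length band and confirm that the lanes represent equal numbers of cells.

Second, I will divide each value by the zero value from the same culture to obtain the fraction remaining. All the early points stay in, because they are valid measurements of transport.

Third, I will plot the released fragment beside the precursor. It should gain what the precursor loses. The steady sum already argues against appreciable degradation or losses during recovery.

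Fourth, I will fit F(t) = exp(−kt) to the three replicates for each condition and inspect the residuals to see whether one exponential describes them adequately.

Fifth, I will convert each rate to a half-time using ln(2)/k. Applying the same formula to the upper and lower confidence limits of k gives the lower and upper limits of the half-time. If the silenced cells have not lost half their signal by four hours, I will say that their estimate lies beyond the data and is imprecise.

Last, I will compare induced with uninduced cells and report the difference with its uncertainty. I will describe the measurement as the combined time for leaving the ER, reaching the surface and being cleaved, and note that the chase used dilution alone.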